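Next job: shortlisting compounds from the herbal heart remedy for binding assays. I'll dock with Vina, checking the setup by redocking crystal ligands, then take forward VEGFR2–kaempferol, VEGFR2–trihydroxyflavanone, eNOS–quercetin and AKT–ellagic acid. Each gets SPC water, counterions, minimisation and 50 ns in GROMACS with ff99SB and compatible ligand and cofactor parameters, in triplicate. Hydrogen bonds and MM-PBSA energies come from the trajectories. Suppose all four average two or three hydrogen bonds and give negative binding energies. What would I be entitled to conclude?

I could conclude that all four are plausible complexes under this model and reasonable candidates for binding assays. The results would not establish actual binding, affinity or an effect on protein activity.

Successful redocking would show that the setup can recover known poses. Two or three hydrogen bonds are what I'd expect of a polyphenol sitting in a pocket, and negative MM-PBSA energies mean that the model scores those contacts favourably. Such energies are approximate, usually omit configurational entropy and are often negative for weak binders too, so I won't convert them to dissociation constants or rank compounds across different proteins.

Might the complexes still be drifting at 50 ns? Slow protein motions may well continue, but local side chains and small, fairly rigid ligands usually relax within nanoseconds. Changing the shortlist would take something gross, such as a ligand leaving its pocket, which fits poorly with sustained hydrogen bonding and favourable energies over three runs. Residual drift would shift numbers that I am only using qualitatively. All four pairs go forward to the binding assays.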